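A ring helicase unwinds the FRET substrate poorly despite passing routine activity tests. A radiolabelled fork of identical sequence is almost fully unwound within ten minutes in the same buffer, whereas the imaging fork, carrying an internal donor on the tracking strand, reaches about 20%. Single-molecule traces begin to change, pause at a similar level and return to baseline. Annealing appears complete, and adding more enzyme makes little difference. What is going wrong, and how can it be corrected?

The internal donor is most likely blocking the helicase. The tracking strand passes through the ring's narrow channel, so the enzyme unwinds as far as the dye, stalls, and slips or dissociates, letting the fork reanneal. That explains the reproducible pause and why extra enzyme does not help.

1. Move the donor to the excluded strand, attached through amino-C6-dT, since rings generally tolerate bulk there much better. Avoid dyes inserted into the backbone.
2. Keep the acceptor out of the enzyme's path too. A good arrangement puts it at the far end of the tracking strand, with the donor nearby on the excluded strand.
3. If that still inhibits unwinding, put both dyes at the far end of the duplex. You will get completion times, but little information about intermediate steps.

Before reordering, run the radiolabelled gel assay on unmodified, donor-only, acceptor-only and doubly labelled forks, sampling over ten minutes. Inhibition that follows the donor confirms the diagnosis, while inhibition that follows the acceptor means that dye should move instead. If all four unwind well, suspect the tether: test with streptavidin in solution, then move the biotin or lengthen its spacer.

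In the new design, make sure the strand that stays on the surface carries the donor, and record a control without ATP to distinguish strand release from acceptor bleaching.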